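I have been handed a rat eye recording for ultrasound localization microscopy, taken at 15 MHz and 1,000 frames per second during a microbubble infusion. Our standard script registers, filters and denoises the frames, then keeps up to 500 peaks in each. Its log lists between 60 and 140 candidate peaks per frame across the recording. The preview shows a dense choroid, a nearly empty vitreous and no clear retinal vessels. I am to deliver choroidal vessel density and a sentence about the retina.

A blank retina beside a bright choroid makes me think of the peak limit. When frames fill their allowance, only the brightest candidates survive, and a dim layer can disappear even though the allowance exceeds the expected bubble count. That would call for a rerun without the limit.

Here, though, the busiest frame offered 140 candidates for 500 places. The limit discarded nothing, and removing it would return the same map. I will finish the job with the standard script.

1. I confirm that registration has held the eye wall still, since leftover motion would broaden vessels and inflate their density.
2. I keep the existing tissue filter and noise subtraction. The nearly empty vitreous gives me no reason to suspect many false detections.
3. I link the positions between frames by optimal assignment and retain tracks that last at least 10 consecutive frames.
4. I accumulate those tracks on our usual grid, so that the value is comparable with our other eyes.
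5. I outline the choroid on the anatomical image and divide the number of pixels crossed by tracks by the total number inside the outline.
6. I repeat that calculation in the vitreous and report it as background, together with the processing settings.

The retina gets the ordinary cautious reading. Its vessels may lie outside this plane, give echoes too weak to detect, carry flow slow enough to be filtered out, or really be poorly perfused. If anyone needs to separate those possibilities, I will start with the filter settings and probe position.

For now, I will send the choroidal density with the sentence, "Retinal vessels were not reconstructed with these settings."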